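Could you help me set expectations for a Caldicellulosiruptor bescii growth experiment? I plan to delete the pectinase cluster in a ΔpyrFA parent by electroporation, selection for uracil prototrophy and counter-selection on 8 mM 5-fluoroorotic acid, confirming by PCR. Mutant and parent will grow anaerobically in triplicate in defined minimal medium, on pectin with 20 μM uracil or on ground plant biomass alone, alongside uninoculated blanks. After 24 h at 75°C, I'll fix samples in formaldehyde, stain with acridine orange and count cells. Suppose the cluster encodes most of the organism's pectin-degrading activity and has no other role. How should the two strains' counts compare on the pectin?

Pectin is too large to import, so C. bescii must cut it outside the cell and take up the fragments. When pectin is the growth substrate, cell yield depends on that cleavage. Your deletion strain and its parent are both uracil auxotrophs after counter-selection, and both receive the same 20 μM supplement, so the pectin comparison isolates the cluster.

The mutant could still obtain some food from free sugars in the preparation, neutral side chains released by other enzymes, and thermal cleavage at 75°C. To erase the difference, these would have to feed it about as well as enzymatic digestion feeds the parent. That is unlikely over 24 hours, because free sugars are normally a minor fraction and heat mostly leaves fragments that need further cutting.

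Expect clearly fewer mutant cells than parent cells on pectin. The parent should multiply well, while the mutant should rise only modestly above its inoculum, with the exact gap depending on the pectin and the residual activity. The blanks should contain essentially no cells.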